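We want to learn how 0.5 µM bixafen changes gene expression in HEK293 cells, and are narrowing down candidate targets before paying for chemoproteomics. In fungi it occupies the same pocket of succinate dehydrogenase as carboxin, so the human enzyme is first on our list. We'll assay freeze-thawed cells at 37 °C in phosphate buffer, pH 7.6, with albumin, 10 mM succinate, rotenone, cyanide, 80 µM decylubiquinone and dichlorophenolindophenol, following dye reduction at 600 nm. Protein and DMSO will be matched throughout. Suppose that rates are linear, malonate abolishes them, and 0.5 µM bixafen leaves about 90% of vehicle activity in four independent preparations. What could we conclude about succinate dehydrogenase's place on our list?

The assay shows about 10% less succinate-driven dye reduction at the concentration used for the expression work. Linear rates argue against substrate exhaustion, malonate ties the signal to succinate dehydrogenase, and matched protein and DMSO remove two obvious biases. Four preparations make a large effect hidden by noise unlikely.

Succinate at 10 mM should be near saturation, but bixafen is expected to bind elsewhere, so lowering it should reveal little. Decylubiquinone is different, because the carboxin pocket is the ubiquinone site. With very little quinone, a competitive inhibitor shows nearly its full potency, while with plenty it is displaced. At 80 µM, the assay is probably well above the Michaelis constant. If that constant were 5 µM, purely for illustration, 90% residual activity would imply an inhibition constant near 0.26 µM. The same dose would then roughly halve activity at 5 µM quinone. The effective competition from native ubiquinone inside cells is unknown, so neither condition automatically represents them.

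Albumin could push the same way by binding a lipophilic compound, although serum in the culture medium may do likewise. Some electrons might also reach the dye without passing through the quinone site, and malonate would block those too. I expect that route to be minor without a mediator such as phenazine methosulfate. Quinone competition remains the concern most directly tied to the proposed mechanism.

Succinate dehydrogenase should therefore stay at the top of the list for now. The result would establish only weak inhibition under these assay conditions, which is compatible with substantial inhibition in cells. Before paying for chemoproteomics, I would repeat the comparison across decylubiquinone concentrations from 80 µM down to a few micromolar, subtracting the rate without added quinone, and see whether inhibition grows as quinone falls. I am confident that the present result cannot exclude the enzyme, but much less sure that it explains the expression changes.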